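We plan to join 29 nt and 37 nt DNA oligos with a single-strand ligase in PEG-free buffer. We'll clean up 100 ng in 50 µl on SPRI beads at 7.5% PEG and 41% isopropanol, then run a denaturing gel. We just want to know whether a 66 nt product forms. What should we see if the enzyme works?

Your gel will show only what the beads hold, and selective capture can distort a mixture. An antibody used to purify an HIV envelope protein, for example, can pick out molecules carrying more sugars than the population as a whole.

That misleads when the conclusion depends on what was left behind. These beads do leave short strands behind: 41% isopropanol recovers only about a tenth of a 37-mer, against 80% of a 58-mer, so a ligation efficiency read from your gel would be inflated. But you're asking only whether a 66-mer exists. That length is recovered almost completely, and losing its precursors afterwards can neither create nor erase it.

Go ahead with 87 µl of beads (20% PEG, 2.5 M NaCl) and 95 µl of isopropanol. Expect a band at 66 nt, with the starting oligos faint or absent beneath it.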